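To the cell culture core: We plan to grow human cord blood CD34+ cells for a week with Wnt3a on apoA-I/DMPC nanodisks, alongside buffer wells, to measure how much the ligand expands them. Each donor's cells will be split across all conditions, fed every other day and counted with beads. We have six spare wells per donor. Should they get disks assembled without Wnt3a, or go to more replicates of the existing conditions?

Variation between donors is the usual argument for more wells, but splitting each donor across conditions already lets you pair the comparisons.

What concerns us is that the ligand arrives with a good deal of other material, none of which reaches the controls. Supplying material can affect cells whatever its identity, and replication only measures the combined effect more precisely. Fly researchers meet this when a protein overproduced in clock cells shifts activity between day and night. Unrelated proteins can do the same, possibly through the burden of making them.

Your burden would be a week of phospholipid and apoA-I. If it promotes growth, you will credit Wnt3a with too much.

In sorted mouse Lin− Sca-1+ c-Kit+ (LSK) cultures, empty disks can increase both total and absolute LSK counts, for unknown reasons and without detectable β-catenin stabilization. HDL's suppression of progenitors in animals is therefore no assurance. For human cells this is only a suspicion, and the direction could differ.

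Use the spare wells to settle it. Give them empty disks matched for lipid, apoA-I, residual detergent and feeding throughout the week. Record total viable and absolute CD34+ counts. Within each donor, compare empty disks with buffer to see whether the carrier acts, and loaded with empty disks to estimate what Wnt3a adds.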